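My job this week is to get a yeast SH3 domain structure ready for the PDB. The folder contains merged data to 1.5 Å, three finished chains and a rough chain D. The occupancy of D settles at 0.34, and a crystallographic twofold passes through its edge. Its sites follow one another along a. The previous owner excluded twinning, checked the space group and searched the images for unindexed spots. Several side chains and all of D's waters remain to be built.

If the axis passes through D, then D overlaps its own mate. Turning down the contour would just show me more of both, and I could mistake the mate's side chain for a water.

I need a working cell where D stands alone. Tripling a allows D, its mate and an empty site in succession, provided the operators still reproduce the ordered packing. I will place the finished chains three times and D once, all at unit occupancy, and reindex to (3h, k, l).

The step I must not miss is extending the current free-R flags to the reflections nobody measured. REFMAC5 will then use calculated values for them, which is what pulls the two images apart.

Every round, I will edit D and one ordered set, regenerate the translations and refine with NCS restraints. I gain no observations, and the method's track record is short, so geometry and rotamers must count for more than appearance.

Afterwards I will collapse the cell, put D and its waters at 0.33, refine against the original data and check R-free and difference peaks. That model gets deposited, with the supercell files as support.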